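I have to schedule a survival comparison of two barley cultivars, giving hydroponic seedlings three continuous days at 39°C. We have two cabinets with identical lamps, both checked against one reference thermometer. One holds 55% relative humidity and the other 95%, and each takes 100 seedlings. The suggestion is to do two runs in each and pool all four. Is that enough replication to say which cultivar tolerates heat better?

People usually fear that cabinets differ in air temperature, but the shared calibration covers that.

My difficulty is that these supposed repeats differ in how strongly the air dries things. During long heating, evaporation can exceed uptake even beside unlimited water, so drier conditions may test a different ability altogether. Averaging them blends two answers.

The deficit in the 55% cabinet will be nine times that in the other. A cultivar with thriftier leaves might win there alone, and pooling would either dilute a real effect or advertise it as general heat tolerance.

In young rice, days of severe heat can fatally dehydrate shoots despite submerged roots, and near-saturated air improves survival, probably because saving water outweighs lost cooling. I can only suspect this of barley, so I'll make humidity a factor. That means three independent runs at each setting, with 50 seedlings of each cultivar per run, swapping the settings between cabinets if possible. I'll test the cultivar-by-humidity interaction before combining anything, and record leaf temperature and water content. A gap that shrinks at 95%, along with better hydration, would implicate water retention.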